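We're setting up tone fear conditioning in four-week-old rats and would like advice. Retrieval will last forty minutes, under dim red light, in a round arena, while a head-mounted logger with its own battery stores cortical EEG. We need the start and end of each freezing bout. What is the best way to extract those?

Any method will depend on how a small animal copes with what it wears. When carrying an instrument gives a second reason to stop moving, pauses no longer identify the behaviour of interest.

Your rats might pause to take the logger's weight off their necks, which would lengthen apparent bouts and put resting EEG into your freezing average. That is only a suspicion in rats. However, even adult male mice can prop wireless headstages against the floor or wall, nose down or head tilted, probably because of the load, leaving neither people nor programs able to separate rest from freezing.

Find out whether your animals are scorable before committing the cohort. Record forty minutes of side-view video of habituated, unconditioned rats of that age, with and without loggers. If posture and immobility match, use a motion threshold checked by hand. Otherwise, try a smaller battery or a counterbalanced tether and repeat. As a last resort, score an unequipped cohort and analyse EEG by tone, giving up individual bouts.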